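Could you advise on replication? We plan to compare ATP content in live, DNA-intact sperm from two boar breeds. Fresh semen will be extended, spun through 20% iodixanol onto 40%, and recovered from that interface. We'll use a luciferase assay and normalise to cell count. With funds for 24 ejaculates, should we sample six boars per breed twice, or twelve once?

Your replication depends on what each sample contains, and at present that is defined by one broad density window. Different populations that land together get measured as though all were the intended one. People measuring DNA nicks meet this when fluorescent impurities run with the DNA on a gel and are counted as incorporated label.

Your uninvited material could be dead sperm, adding to the count while supplying little ATP. Values would read low, and a breed with more dead cells could seem to have less energetic live ones. More boars wouldn't remove that bias.

I can only suspect this for pigs. In stallions, though, 40% iodixanol is just a cushion that holds up dead and fragmented sperm too. Intact cells part from them at about 30% (1.163 g/ml).

Twelve boars per breed is the stronger design, but run a pilot first. Bring extended semen to 30% with an equal volume of 60% stock, sandwich it between 40% and 20%, and spin for 20 minutes at 1,000 × g. Compare viability and fragmentation in each band with the input. If damage collects on the cushion, use the 20%/30% interface throughout. Otherwise, recalibrate the layers before booking animals.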